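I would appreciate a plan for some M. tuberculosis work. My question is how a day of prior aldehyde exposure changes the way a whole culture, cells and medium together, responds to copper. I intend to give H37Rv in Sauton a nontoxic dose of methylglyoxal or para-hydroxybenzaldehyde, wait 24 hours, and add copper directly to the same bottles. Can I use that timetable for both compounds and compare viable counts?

Yes, use it for both. A common timetable misleads when the aim is to discover whether each aldehyde is capable of increasing copper killing. Methylglyoxal does that when added with the metal, but experience at the bench is that it protects when added earlier, so pretreatment alone would miss its activity.

Your question is about prior exposure itself. If a pretreated bottle ends up with more survivors, that is a valid answer. And because you are asking about cells and medium together, the answer counts whichever of them is responsible.

Divide your starting culture among the treatments. Add freshly diluted methylglyoxal at your nontoxic dose, or para-hydroxybenzaldehyde at 1.2 mM. A day later, add copper over a range of concentrations, as its potency differs between experiments. Carry bottles with no treatment, with copper alone and with each aldehyde alone through the same waiting period.

Incubate for 10 days at 37°C, plate, and repeat from a fresh culture. Report any rise or fall in survival as the effect of 24 hours of prior exposure on the culture.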